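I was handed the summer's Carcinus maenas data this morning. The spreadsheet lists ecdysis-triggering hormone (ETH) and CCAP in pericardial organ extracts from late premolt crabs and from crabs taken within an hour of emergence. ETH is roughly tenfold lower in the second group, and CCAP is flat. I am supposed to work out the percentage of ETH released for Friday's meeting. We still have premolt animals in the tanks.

My first instinct is to take 1 − (after / before), call it 90% release, and cite CCAP as evidence of good recovery. But where does each peptide sit? ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. CCAP runs throughout. A dissection that brought out mostly trunks would keep much of the CCAP and miss nearly all the ETH. That alone can mimic about 95% depletion, enough to cover my whole effect. These organs also turn nearly transparent and very fragile around the molt, so the error could follow stage and would not average out.

What I need most is a record of whether the bars were intact, and the spreadsheet has none. With the remaining crabs, I will start by double-labeling whole mounts to confirm the distributions. Only a reference sharing ETH's location could vouch for its recovery.

Next I will score both bars before extracting anything, exclude on anatomy alone, count exclusions by stage, and express everything per organ. I will also trim the bars from some intermolt organs and compare them with complete ones. If that gives a tenfold gap, the summer samples cannot demonstrate depletion.

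The real comparison needs intact organs from immediately before and after ecdysis, plus a few stained separately to see whether terminals are present but empty.

For release itself, I want finely staged hemolymph, checked for HPLC co-elution with synthetic ETH. I expect roughly 2 nM just before emergence finishes and baseline within two hours. Assuming 10 ml of hemolymph, 2 pmol/ml × 10 ml gives 20 pmol circulating. I can compare that with a pair's stores for plausibility, though clearance prevents me from turning it into a fraction released.

On Friday I will show recovered amounts with no percentage and explain that stage-dependent tissue loss could produce them. Whether the stores really fall is still unresolved.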